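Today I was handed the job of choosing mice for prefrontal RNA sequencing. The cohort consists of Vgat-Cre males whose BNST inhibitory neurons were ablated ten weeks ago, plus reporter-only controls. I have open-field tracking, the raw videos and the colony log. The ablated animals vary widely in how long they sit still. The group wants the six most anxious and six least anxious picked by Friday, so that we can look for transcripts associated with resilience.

I could just sort by immobility, but what would I be sorting? Mice missing these neurons can become epileptic within a month or two, probably through disinhibition of the posterior basolateral amygdala. Being moved somewhere new seems to set off attacks. My "most anxious" six might be those that were seizing or recovering, and seizures themselves alter gene expression. Tissue collection has to wait, because I need EEG from these animals while they are being tested.

First I'll search the log for unexplained deaths and have the videos coded so that I can watch them blind, transfers included. I'll assign modified Racine scores of 1 for facial movements, 2 for nodding, 3 for clonus of one forelimb, 4 for bilateral clonus with rearing, 5 for falling and 6 for death.

Clean footage won't clear anyone, since a subtle seizure can pass for freezing. Both groups need frontal and parietal screws referenced over the cerebellum, sampled at 1 kHz and synchronized with video. After surgical recovery, I'll record several days at home and continue straight through transfer into an unfamiliar arena and the whole test.

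With thresholds drawn from baseline and controls, I'll check each pause for spikes or high-amplitude discharges that give way to a flattened trace. Then I'll report how many mice seized and rank everyone twice, once on the full session and once omitting the time from each onset until the EEG recovers. If the extremes change, the simple ranking was unsafe.

Even a stable ranking could reflect chronic epilepsy, and a few quiet days could miss rare or deep events. What is known comes from small numbers of males, with no measure of how far anxiety scores shift, so I can't guess a correction.

On Friday I'll describe the stillness as an effect of ablation, with seizures unresolved. For the resilience question, I'll propose reversible silencing or an earlier time point, with EEG in either case.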